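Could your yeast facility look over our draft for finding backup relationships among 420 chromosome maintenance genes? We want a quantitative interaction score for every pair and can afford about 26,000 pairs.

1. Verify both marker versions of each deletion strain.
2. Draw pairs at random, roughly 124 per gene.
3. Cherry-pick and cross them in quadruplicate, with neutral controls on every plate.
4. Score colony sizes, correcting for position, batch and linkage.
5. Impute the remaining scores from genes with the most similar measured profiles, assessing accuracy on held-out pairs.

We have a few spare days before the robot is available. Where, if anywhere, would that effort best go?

Crossing sends these deletions through mating and meiosis, processes that chromosome maintenance genes themselves support. Could that masquerade as interaction? The diploids are heterozygous, so most meiotic defects are complemented, and a strain that mates poorly should also fail with neutral partners. Marker selection penalizes linked pairs, while agar position and batch alter growth, but the draft corrects for all three. More bench validation would add little.

What does random picking do besides save money? It determines which profiles can be compared. There are 87,990 possible pairs, so you measure about 30%. Each gene has 124 partners, but any two genes share only about 37 of them.

Is that enough to recognize similar genes? Most interactions are near zero. If, for illustration, 5% are substantial, a gene has about two informative scores in each comparison. Among 419 candidate neighbors, chance matches could readily outrank real ones, and even a true neighbor has only a 30% chance of carrying the score you need. Quadruplicates reduce noise without increasing that overlap.

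Would the held-out pairs expose this? They could, but only after the budget is spent, and overall error can look respectable when everything is predicted to be neutral. Backup relationships are especially vulnerable, because two redundant genes may show almost nothing until deleted together.

The same budget would work harder if the shared partners were chosen to be informative. Crossing 50 genes against the whole set takes 19,725 pairs. Choosing them across replication, repair, cohesion, checkpoints and segregation, favoring workable mutants likely to interact broadly, gives every gene a directly comparable profile with a better prospect of real signal. Findings are mixed across labs, however, on whether a common panel actually improves imputation over random picking. About 6,300 pairs remain for paralogs, candidates suggested by those profiles and a random held-out sample. Isolated backup pairs can still be missed, and unmeasured scores will remain predictions.

Spend the spare days rewriting step 2 around that common panel, and reserve the remaining pairs for a second round.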